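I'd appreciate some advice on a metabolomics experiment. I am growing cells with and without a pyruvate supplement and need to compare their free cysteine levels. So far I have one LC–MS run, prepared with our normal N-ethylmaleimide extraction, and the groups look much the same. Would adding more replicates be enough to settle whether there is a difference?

More replicates won't help, because N-ethylmaleimide also captures cysteine that was reversibly bound to pyruvate, which can erase the difference. Using less reagent isn't a reliable fix either. Harvest new cells into 80% methanol with no capping agent. Then measure cysteine's stable triose phosphate conjugates, 1DC and 3GC, which record its availability while the cells were alive. Correct for cell volume, divide by labelled standards and compare with your controls. Treat a decline as indirect evidence of less free cysteine once you have excluded changes in triose phosphates and conjugate export.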